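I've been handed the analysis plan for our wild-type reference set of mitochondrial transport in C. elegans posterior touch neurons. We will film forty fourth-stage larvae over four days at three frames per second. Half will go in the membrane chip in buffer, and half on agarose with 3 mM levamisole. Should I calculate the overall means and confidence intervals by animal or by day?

Before choosing a unit, I need to know that these animals form one population, and half get a chemical to make recording possible. Things introduced for observation can reset the activity of living cells without obvious harm. I remember that slow calcium indicators, heavily expressed in the mouse dentate gyrus, make the recorded neurons more excitable, even though spot checks can look normal.

For us the added agent is levamisole. An overall mean would blend normal transport with a drug response, and would depend on how many worms happened to go on pads. Going by the limited figures for this preparation, I'd report about a third of mitochondria moving when the drug-free value is nearer a fifth.

At 3 mM, levamisole roughly doubles that fraction, even inside the chip, yet anterograde speed is about a quarter lower. Pooling would therefore push one reference value up and the other down, however I calculated the intervals.

I'll ask for about 15 larvae each in chip-only, drug-only and combined groups, spread evenly across days, at constant chip pressure. I'll compare per-animal fractions by analysis of variance with corrected pairwise tests, and treat speed separately. Only the drug-free animals will enter the reference set.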